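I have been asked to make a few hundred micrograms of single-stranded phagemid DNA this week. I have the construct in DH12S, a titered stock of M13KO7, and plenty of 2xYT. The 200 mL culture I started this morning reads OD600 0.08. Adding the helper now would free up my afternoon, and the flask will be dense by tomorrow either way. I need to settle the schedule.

I should wait until OD600 is about 0.6, infect the whole 200 mL, and leave it undiluted afterward. With this host and helper, yield follows the number of cells infected at the outset. Infecting now would probably give me several-fold less DNA, however dense the flask looks tomorrow. I cannot count on daughter cells to make up the difference, and expanding an infected culture can leave no detectable product.

Extra helper would not buy back my afternoon, because it adds nothing once nearly every cell is infected. For a multiplicity of infection of 3, I need 3 × 0.6 × 8 × 10⁸ × 200, or about 3 × 10¹¹ pfu. I will give the flask 30 minutes standing and 90 minutes shaking at 37 °C, then add kanamycin to 75 µg/mL and shake it overnight.

Other labs report mixed results, so I will infect a small portion now at the same multiplicity. Tomorrow I can digest particles from 1 mL of each culture with SDS and proteinase K and compare them on a gel.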